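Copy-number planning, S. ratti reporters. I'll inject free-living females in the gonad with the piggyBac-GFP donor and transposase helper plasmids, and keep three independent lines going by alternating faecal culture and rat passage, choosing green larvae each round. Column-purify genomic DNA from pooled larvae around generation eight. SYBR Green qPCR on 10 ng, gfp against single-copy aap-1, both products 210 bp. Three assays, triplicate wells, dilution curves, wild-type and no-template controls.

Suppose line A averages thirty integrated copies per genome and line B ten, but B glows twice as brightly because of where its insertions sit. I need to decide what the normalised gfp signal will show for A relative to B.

Let's start with what the reaction counts, which is DNA. Insertion position can change transcription and brightness, but once we purify the DNA, a silent gfp copy amplifies like an active one. Dividing by aap-1 gives us average copies per genome, and any constant difference between the two amplicons cancels when we compare lines.

Could we also be counting donor plasmid in extrachromosomal arrays? The primers would amplify it. To erase the difference, though, B would need twenty more unintegrated copies per genome than A, averaged across the pool. Even reducing the ratio to two takes five in B with none in A. In Strongyloides, unintegrated transgenes are generally silenced after the first generation and poorly maintained through passage. Picking green larvae therefore selects for integrants, and by generation eight we expect little array DNA to remain.

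So we have thirty divided by ten, and A should give about three times B's normalised gfp signal. With near-perfect efficiency, which our dilution curves will check, A's gfp Ct minus its aap-1 Ct will be about 1.6 cycles lower than B's. B's brightness means roughly sixfold more fluorescence per copy, and that does not enter the qPCR result.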